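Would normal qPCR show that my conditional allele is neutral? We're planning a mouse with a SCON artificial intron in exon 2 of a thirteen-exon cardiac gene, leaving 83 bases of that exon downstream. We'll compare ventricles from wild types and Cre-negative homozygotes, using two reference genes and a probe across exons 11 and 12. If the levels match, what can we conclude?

Best answer: Your probe reports on one stretch of RNA, while the edit introduces splice signals into another. New signals can produce new isoforms, and an assay for sequence that they all share adds good and defective copies together.

A transcript in which SCON's donor joined exon 3 would lack 83 coding bases and be out of frame, yet your probe would count it. Matching levels would show only that the exon 11–12 junction is similarly abundant. You might call the mice normal when they are short of intact message.

This loss of the host exon's downstream portion can occur in some transcripts without Cre, and essentially all with it. Other insertions appear to splice normally, and reports disagree, so test yours. Run a second qPCR spanning the 83-base portion and exon 3. Express both assays as 100 × 2^(−ΔΔCt) percent of wild type. A lower value at the nearby junction supports skipping, which you can confirm by sequencing RT-PCR products from exon 1 to several later exons. If you find it, treat the allele as possibly weakened, and phenotype both wild-type and Cre-negative controls.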